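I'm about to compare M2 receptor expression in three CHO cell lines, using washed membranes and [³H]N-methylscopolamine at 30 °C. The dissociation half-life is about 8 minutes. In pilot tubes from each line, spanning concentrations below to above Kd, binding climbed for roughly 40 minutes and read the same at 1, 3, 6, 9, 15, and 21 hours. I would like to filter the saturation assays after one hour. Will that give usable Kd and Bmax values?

Yes, one hour is suitable. Five dissociation half-lives come to 40 minutes, and your pilot confirms that binding has reached its final level by the time you intend to filter.

That rule becomes misleading when binding passes through an early maximum and slowly subsides. This happens with M2 receptor solubilized from Sf9 cells in digitonin, where sites seem to drift toward lower affinity. At 30 °C, that material peaks at about 20 minutes and is stable from 9 to 21 hours, so it is incubated for about 15. Your membranes give the same reading at one hour as they do the next day, across the concentration range, so there is no decline to wait out.

Run about ten concentrations bracketing Kd, with matching tubes containing excess atropine to define nonspecific binding. Keep bound radioligand below about a tenth of the amount added. Filter at one hour, wash quickly with cold buffer, and fit specific binding to B = Bmax·L/(Kd + L), where L is the free concentration. Then normalize Bmax to membrane protein and compare your lines.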